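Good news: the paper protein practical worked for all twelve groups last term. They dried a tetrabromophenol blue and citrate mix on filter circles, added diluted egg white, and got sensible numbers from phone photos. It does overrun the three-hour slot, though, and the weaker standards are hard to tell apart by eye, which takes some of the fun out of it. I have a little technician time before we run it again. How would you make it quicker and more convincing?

I would spend the technician time making the circles in advance and making the standards easier to tell apart. The chemistry already works, and removing the application and drying steps should save the most time. Prepare one batch, dry it thoroughly, and store it in sealed bags with desiccant, away from light. Make it within a week or two of the class and test a few circles the day before. If preparing the paper is a learning objective, students can make one while running the ready made ones.

Before making that batch, check the citrate's pH. The usual dipstick pH of 3 can be too acidic on filter paper, flattening the response below about 1 g/L. Compare your recipe with 5 to 10 mM dye and 100 to 250 mM citrate at pH 4, drying the buffer and dye separately, which also helps sensitivity. The gain varies, so try it with your standards and egg white.

For a more convincing display, use fewer, more widely spaced standards. Try 0, 0.25, 0.5, 1, 2 and 5 g/L, then keep the five that look most distinct. Dilute the unknown to land in the middle, where the colour changes most clearly. Egg white is roughly 10% protein, so 1 in 50 and 1 in 100 are sensible starting points. It responds differently from BSA, so if that is your standard, report the results as BSA equivalents and check the dilutions beforehand.

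Have students arrange the circles side by side on a white card with a printed layout, always beside a wetted blank. Small differences are much easier to see that way. Putting plastic underneath stops the sample soaking away, and one photograph of everything at a fixed time keeps the lighting consistent. Asking them to rank a mystery sample by eye before measuring it adds some fun.

If the weak standards still look alike, have the technician compare your current dye concentration with twice as much, and try two sample applications instead of one. Keep a change only if the improvement is obvious. A greenish blank is fine if the standards are more distinct.

Finally, supply the egg white already diluted and strained, along with a spreadsheet that plots the curve. A timed rehearsal by someone unfamiliar with the practical will show whether image analysis needs trimming too.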